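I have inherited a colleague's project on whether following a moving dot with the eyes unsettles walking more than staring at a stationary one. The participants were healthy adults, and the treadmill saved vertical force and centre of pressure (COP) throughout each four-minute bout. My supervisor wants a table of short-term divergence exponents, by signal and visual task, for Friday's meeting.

Using one stride throughout would fill my table with slopes from mismatched curve regions. Fast divergence spans roughly 0.5–0.75 stride for vertical force, 1.5–2 for lateral COP and still more for fore-aft COP, which their periods would never tell me. I'll plot each log curve to its plateau, measure its gain above the starting value, and regress between the first crossings of 10% and 90% of that gain. These timings are loosely established, so I'll check that each line follows the steep section. A mostly slow climb would rule this approach out.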